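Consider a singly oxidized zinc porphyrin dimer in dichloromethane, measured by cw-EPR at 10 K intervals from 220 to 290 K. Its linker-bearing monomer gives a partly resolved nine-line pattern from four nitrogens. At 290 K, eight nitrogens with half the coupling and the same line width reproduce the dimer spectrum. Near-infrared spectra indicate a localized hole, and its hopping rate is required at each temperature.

Declaring fast exchange and negligible protons here could be wrong on both counts, and nitrogen-only simulations could misfit or exaggerate the rates. Hopping narrows unresolved proton structure, which may conceal the broadening from finite exchange. Obtain the hidden couplings from frozen-solution ¹H ENDOR of both compounds, and let the largest isotropic ones exchange with the nitrogens. Using this model without exchange, redetermine the monomer's residual width at each temperature to avoid counting protons twice. Then hold it constant and fit k alone. The cancellation remains an inference, so check your bias by repeating the fit without protons.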